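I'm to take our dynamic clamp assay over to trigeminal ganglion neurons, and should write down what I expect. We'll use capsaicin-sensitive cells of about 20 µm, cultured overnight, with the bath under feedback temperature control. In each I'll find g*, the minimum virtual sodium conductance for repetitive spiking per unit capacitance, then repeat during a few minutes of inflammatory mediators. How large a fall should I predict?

A temperature change on switching solutions would be most people's concern, but the feedback control covers that.

I notice that these cells were chosen for their biological role, whereas my readout is a distance from a tipping point. Being important to a process doesn't guarantee a large change on that scale. Anything that normally rests near the edge has only a short way to go, however strong the push.

In DRG, small putative nociceptors rest there. Mediators take them and their larger neighbours to a similar g*, which means a drop of 10–30% for small cells and 45–65% for medium–large ones. Those figures are thinly supported, and I can't assume they hold in another ganglion. Still, my prediction is a slight fall, perhaps indistinguishable from drift. The danger is that I'd then decide trigeminal neurons ignore the mediators, or that the assay doesn't transfer.

Before committing, I'll add transiently spiking neurons above roughly 30 µm, treating that boundary as provisional and analysing the classes separately. If I'm right, they should have higher baselines and bigger falls, and they'll become our assay cells. For every measurement I'll return to −65 mV, locate rheobase within 50 pA, and keep rechecking it while adding conductance until it evokes more than three spikes. I'll express the shifts as absolute differences, so that cells needing no added conductance during mediators can count as zeros.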